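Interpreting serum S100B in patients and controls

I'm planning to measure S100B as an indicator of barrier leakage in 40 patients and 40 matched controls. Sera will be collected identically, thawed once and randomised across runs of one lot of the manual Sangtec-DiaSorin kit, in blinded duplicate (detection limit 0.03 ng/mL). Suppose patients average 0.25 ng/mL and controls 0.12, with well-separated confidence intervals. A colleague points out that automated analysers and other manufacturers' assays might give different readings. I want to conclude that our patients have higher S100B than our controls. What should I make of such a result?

Your colleague is right that S100B assays can give different numbers for the same serum, because they use different antibodies, calibrators and detection methods. For that to create a false difference between your groups, patients and controls would have to be measured on different platforms, or one group would have to be compared with a reference range established on another assay.

Neither applies here. All 80 sera go through one lot of one kit, so any calibration bias is shared. If this kit read 30% higher than an automated analyser, for example, both means would be lower on that analyser, but the patients would still be at about twice the control level. Randomising samples across runs prevents run-to-run variation from lining up with diagnosis, and identical handling and blinded duplicates protect the comparison further. The control mean is also four times the detection limit, and the patient mean about eight times, so both are within the measurable range.

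Platform differences would matter if you later borrowed a clinical cut-off or pooled your values with another laboratory's, and naming the kit in your methods covers that. There is no need to repeat the measurements on a second system.

Report the difference of 0.13 ng/mL with its confidence interval. With that result, you can conclude that your patients have higher serum S100B than your matched controls, by roughly twofold on average.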